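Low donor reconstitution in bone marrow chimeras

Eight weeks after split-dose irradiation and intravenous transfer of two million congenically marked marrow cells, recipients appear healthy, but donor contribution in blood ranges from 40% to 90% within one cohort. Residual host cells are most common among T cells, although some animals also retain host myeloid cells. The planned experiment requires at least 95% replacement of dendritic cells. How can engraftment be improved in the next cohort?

The likeliest cause is insufficient or uneven irradiation, followed by incomplete injections. Some host T cells normally survive, but substantial host myeloid populations at eight weeks indicate surviving stem cells, so waiting is unlikely to rescue those animals.

First, replot donor contribution for granulocytes alone against irradiation group, position, body weight and injection order. Poor replacement in heavier mice or particular positions suggests dose, scattered failures suggest injections, and a decline through the session suggests settling or dying cells.

Have the dosimetry checked in the actual holder, and use a rotating pie cage with weight-matched mice aged 8 to 12 weeks. For C57BL/6, two doses of 5 to 5.5 Gy three to four hours apart are usual, whereas BALB/c need less, around 8 Gy in total. X-ray and cesium doses are not interchangeable, so pilot any increase within your approved protocol.

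Raise the graft to between five and ten million viable cells, given within 24 hours, to outcompete surviving host marrow. Filter the cells, keep them cold and remix before loading each syringe. Record doubtful tail vein injections, or switch to retro-orbital delivery under anesthesia. If the strains differ beyond the congenic marker, or male marrow went into females, rejection is also possible, so match sex and background. If irradiation remains inconsistent, busulfan conditioning is a reasonable fallback.

Bleed at four and eight weeks, and set an entry criterion of at least 95% donor granulocytes and monocytes. Total blood chimerism can understate dendritic cell replacement because of the host T cells, so your best current animals may already qualify. Make about a quarter more mice than you need, and confirm replacement in dendritic cells from the relevant tissue at 10 to 12 weeks.

Langerhans cells remain largely host derived even after lethal irradiation. If you study skin or its draining nodes, gate them separately, or they could make a good chimera appear to miss your threshold.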